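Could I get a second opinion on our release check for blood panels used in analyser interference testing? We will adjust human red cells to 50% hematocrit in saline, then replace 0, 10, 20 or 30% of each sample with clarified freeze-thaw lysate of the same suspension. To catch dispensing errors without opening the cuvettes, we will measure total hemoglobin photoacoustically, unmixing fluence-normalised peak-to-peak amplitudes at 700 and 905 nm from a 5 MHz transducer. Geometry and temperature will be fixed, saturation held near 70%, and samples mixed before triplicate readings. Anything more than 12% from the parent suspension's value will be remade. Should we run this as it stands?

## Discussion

The lysate comes from the same suspension, so every correctly dispensed sample should contain about 16 to 17 g/dL hemoglobin. Clarification mostly removes membranes, and fixed temperature, saturation and mixing take care of the obvious drifts. A 5 MHz wavelength is about 300 micrometres, far larger than a cell, so I don't expect the transducer to care much which side of a membrane the absorber is on.

The light may care, though. Amplitude follows absorption times the fluence inside the sample, and I assume the normalisation uses incident fluence. At these wavelengths blood absorbs at roughly 4 to 6 per centimetre, while reduced scattering is around 15 to 20. Backscatter therefore raises fluence near the surface to perhaps twice the incident value.

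How much of that survives 30% replacement? Hematocrit falls to 35%, and about 5 g/dL of liberated hemoglobin occupies the remaining 65% of the volume, giving nearly 8 g/dL outside the cells against 33 inside. Refractive contrast drops by almost a quarter, and scattering goes roughly as its square. With fewer cells as well, scattering could nearly halve. I estimate that this lowers the surface fluence by 10 to 20%, depending on geometry, which is enough to consume the whole tolerance. Both wavelengths would shift in the same direction, so unmixing would report a hemoglobin change, and triplicates would simply reproduce it.

There is also little true signal to find. Dispensing the wrong proportion of lysate leaves total hemoglobin unchanged, so even a perfect measurement would miss that error.

I would not run this as it stands. I am fairly confident of a lysis-dependent bias, probably downward, though less sure of its size, and correct 20 or 30% samples risk being remade repeatedly. I would release the panels by weighing each addition of suspension and lysate, which checks the proportions directly and requires no reopening.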